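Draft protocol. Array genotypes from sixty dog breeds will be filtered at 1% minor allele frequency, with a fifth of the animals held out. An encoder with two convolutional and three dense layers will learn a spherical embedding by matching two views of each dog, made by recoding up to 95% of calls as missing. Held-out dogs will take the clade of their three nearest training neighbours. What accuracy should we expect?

Comments. Although the views are heavily damaged, the damage always announces itself. When a learner knows which inputs to trust completely, it can probably pair examples by their individual quirks and neglect family resemblance. Even 5% of a dense array leaves thousands of true calls, ample to identify a dog. The held-out animals, however, only resemble their breed mates, and their misplacement could be mistaken for real overlap between clades.

As a rough guide, expect one in five or six to be misassigned, about four times the error attainable with unflagged allele changes. The size of that gap rests on thin evidence. Heavier masking doesn't close it, so flipping should do the main work, even at rates far beyond any real genotyping error.

1. Draw a fresh flipping rate for each view, uniformly between about zero and 0.99.
2. At that rate, make homozygotes heterozygous, and send heterozygotes to either homozygote with equal probability.
3. Apply supplementary masking afterward, at an independently drawn rate.
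4. Compare held-out accuracy against the original draft over several seeds, treating a one-point difference as unresolved.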